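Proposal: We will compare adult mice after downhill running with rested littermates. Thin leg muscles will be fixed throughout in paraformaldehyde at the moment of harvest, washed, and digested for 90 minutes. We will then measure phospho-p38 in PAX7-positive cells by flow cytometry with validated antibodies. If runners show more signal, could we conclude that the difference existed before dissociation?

Review: Measuring a stress signal after lengthy tissue disruption raises the possibility that the procedure produced it. Even cells dissociated on ice for sequencing express stress genes that can pass for native activity. In live muscle stem cells, digestion activates p38 and JNK within 40 minutes and compromises survival and engraftment, so your readout is just the sort that could be affected.

That response requires living cells with working kinases, however. Your muscles are fixed through before they meet the enzymes, and their cells can no longer signal. A reproducible increase would therefore reflect a difference present at fixation. The conclusion would be sound, and the 90-minute digestion can go ahead as written.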